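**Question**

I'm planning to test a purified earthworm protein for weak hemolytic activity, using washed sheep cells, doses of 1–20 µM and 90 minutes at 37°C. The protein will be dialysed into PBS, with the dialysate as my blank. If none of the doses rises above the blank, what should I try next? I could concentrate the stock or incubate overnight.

**Best answer**

First ask whether your only baseline is doing something to the cells. A control that drives the readout upward can swallow a real effect. Pharmacologists meet an active control in decayed nitric oxide donor, which seems spent but can nearly abolish receptor responses in brain slices, probably through breakdown products.

Your dialysate matches the salts but contains no protein. Washed cells can lyse under those conditions, while protein probably shields them. Your sample could replace background lysis with its own and give a flat result. An overnight incubation might only enlarge the background.

Repeat with bovine serum albumin (BSA) in the dialysate, matched to each dose by molarity, and also by mass if the proteins differ greatly in size. Take those wells as 0% and fully lysed cells as 100%. Equality with dialysate doesn't establish inactivity. If a small excess over BSA appears, look for a dose response and confirm it against a second inert protein, since yours might simply protect less well.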